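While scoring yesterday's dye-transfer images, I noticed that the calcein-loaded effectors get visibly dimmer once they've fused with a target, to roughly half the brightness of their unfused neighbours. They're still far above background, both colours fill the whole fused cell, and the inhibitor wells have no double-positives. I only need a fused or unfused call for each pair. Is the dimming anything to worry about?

No, that dimming is what you'd expect. When a loaded effector fuses with a similarly sized target, its calcein spreads through about twice the volume, so the brightness roughly halves. Bright unfused neighbours argue against general bleaching or leakage, while both colours filling the cell and the clean inhibitor wells support real fusion.

Carry on scoring, and call a pair fused when both colours share one cell outline. Just set the calcein threshold against background or target-only cells, rather than against the bright unfused effectors, and keep it fixed across wells. That way you'll also catch effectors that have fused with a larger target, or several, and become dimmer still.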